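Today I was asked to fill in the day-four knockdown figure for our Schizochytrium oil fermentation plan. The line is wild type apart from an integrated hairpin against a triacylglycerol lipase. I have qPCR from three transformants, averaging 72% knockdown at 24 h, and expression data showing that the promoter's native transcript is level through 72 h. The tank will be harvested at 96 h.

I'll put down about 52–60%, clearly flagged as an estimate. Those figures come from 72 minus 20 and from 72 divided by 1.2. Keeping 72% would assume that a level promoter means lasting repression, yet hairpins lose effect over a Schizochytrium run anyway. The missing RNA-dependent RNA polymerase could be why, as it would otherwise amplify silencing. Introducing one wins back around 20% at 96 h, and I'm borrowing that as my discount, read either as points or proportionally. That is thin support for an exact value, so I'll request harvest qPCR alongside the parent.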